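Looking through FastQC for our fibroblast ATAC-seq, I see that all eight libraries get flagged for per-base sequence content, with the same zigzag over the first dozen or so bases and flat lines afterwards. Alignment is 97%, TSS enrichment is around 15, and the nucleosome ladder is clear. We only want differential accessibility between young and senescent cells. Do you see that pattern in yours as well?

I don't have libraries of my own, but that zigzag is expected in ATAC-seq, and nothing is wrong with yours. Tn5 prefers certain sequences around its insertion site, and because every read starts at an insertion, that preference shows up in the first dozen or so bases. FastQC flags it because it assumes random fragmentation. Your alignment rate, TSS enrichment and ladder all indicate good libraries.

Leave those bases on, since they are real genomic sequence and clipping them won't undo the insertion preference. The bias is shared across samples and only needs correcting for analyses such as footprinting.

For the differential analysis:

- Trim adapters, then remove mitochondrial reads and duplicates, keeping proper pairs with MAPQ of at least 30.
- Call peaks with MACS2 and build one consensus set, retaining peaks seen in at least two libraries so that condition-specific sites survive.
- Count fragments per peak, check the PCA, and test with DESeq2 or edgeR at an FDR of 0.05, including donor or batch where relevant.

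Senescence can shift accessibility broadly, so look at the MA plot. If the main cloud sits off zero or the changes run mostly one way, compare normalisation on peaks with normalisation on 10 kb background bins to see which conclusions hold under both.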